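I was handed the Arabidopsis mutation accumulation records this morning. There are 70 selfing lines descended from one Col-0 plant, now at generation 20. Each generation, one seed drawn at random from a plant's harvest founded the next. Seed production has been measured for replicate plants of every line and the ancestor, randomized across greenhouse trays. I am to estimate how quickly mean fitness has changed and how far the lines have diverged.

My first question is whether the transfers themselves favored some kind of descendant. With bacteria on agar they can, because many generations pass inside a colony and a toothpick reaches only one part of it. Taking the middle every time leads toward slow growth and stress tolerance, while taking the border favors speed. There I would want each colony suspended in its entirety before replating.

Here, though, every generation narrowed to a single individual, drawn by chance from the harvest. Nobody took a patch from a population that had been competing for generations in different surroundings. A mixing step has nothing to fix, and I can use the standard analysis.

I will scale seed production so that the ancestral mean is one, then fit a model with effects for tray and line. The mean change per generation is the lines' mean minus one, divided by 20. For divergence, I will divide the among-line variance component by 20. I will bootstrap over lines for intervals and note any losses, since lethal and sterilizing mutations go under-counted.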